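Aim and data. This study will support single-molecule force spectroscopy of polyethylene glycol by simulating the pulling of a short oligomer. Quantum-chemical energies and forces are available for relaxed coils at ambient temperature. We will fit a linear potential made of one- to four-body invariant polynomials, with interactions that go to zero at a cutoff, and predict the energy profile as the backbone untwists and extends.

Analysis. A quick fit to mean-centered energies could show the chain releasing energy where it really meets a torsional barrier, because centering makes separated atoms as stable as the coil. We will therefore fix the one-body terms to ground-spin-state isolated-atom energies, calculated with the training settings. Each total energy minus its summed atomic energies will be fitted alongside forces, uncentered and without an intercept. Slightly higher test errors will be accepted. Because evidence for this choice is sparse, independent quantum-chemical twisting and stretching scans will check the extrapolation.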